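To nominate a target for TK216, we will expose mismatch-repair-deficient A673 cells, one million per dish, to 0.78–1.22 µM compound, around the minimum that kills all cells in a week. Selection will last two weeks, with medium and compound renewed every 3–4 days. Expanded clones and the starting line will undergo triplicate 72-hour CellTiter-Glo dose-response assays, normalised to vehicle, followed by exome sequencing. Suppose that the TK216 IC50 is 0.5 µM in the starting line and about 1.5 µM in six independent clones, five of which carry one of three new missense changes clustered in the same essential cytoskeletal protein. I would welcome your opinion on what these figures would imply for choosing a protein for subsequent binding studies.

CellTiter-Glo responds to ATP, so it reflects cell number and metabolic state. Normalising each line to vehicle removes baseline differences in ATP per cell, but slower growth can still make a clone appear less sensitive over 72 hours. That is unlikely to explain a consistent threefold shift here, because these clones formed colonies during two weeks of replenished compound at concentrations around the lethal threshold. A shift from 0.5 to 1.5 µM is also about what that selection window should recover.

General resistance, such as increased efflux, could produce the same curves, with the mutations being passengers in a hypermutating line. If the protein were irrelevant, however, mutations should scatter across genes, recurring mainly in very long genes or as frameshifts in repeats. Three different, clustered missense changes in one essential protein, across five of six independent clones, are very hard to explain that way. Even if clones sharing a change were related, at least three separate events would remain.

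The mutations might instead compensate for the drug indirectly, for example by stabilising a cytoskeletal polymer. This limits any claim that the cluster marks the binding pocket, but it is exactly the question that binding studies address, and it offers no better candidate.

These figures justify choosing the cytoskeletal protein for binding studies. The modest shift is no objection, since an essential protein must retain its function while acquiring resistance. Binding should be compared between wild-type and mutant protein, in its native complex or assembly state, while a knock-in of one change tests whether it reproduces the roughly threefold resistance. The sixth clone may have another mechanism and does not weaken the nomination.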